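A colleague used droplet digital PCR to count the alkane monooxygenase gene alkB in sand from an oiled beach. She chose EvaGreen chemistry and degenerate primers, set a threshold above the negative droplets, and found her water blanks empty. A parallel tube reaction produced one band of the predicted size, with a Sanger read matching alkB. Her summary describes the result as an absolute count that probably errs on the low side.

Deep-sequence the product and run unoiled sand from the same beach before calling this count low. EvaGreen, like SYBR, binds any double-stranded DNA, so droplets containing unrelated amplicons can score positive. Water blanks lack the community DNA that produces these amplicons. One band and a matching read can also hide a large variety of rare, similarly sized products.

She should sequence high, low and unoiled samples, with adapters on all primers at their original ratios. She can then cluster merged, filtered reads at about 97% identity and identify them using a general nucleotide database and a reference tree. For each sample, she should multiply apparent copies by target reads / total filtered reads, both including and excluding unresolved reads as target. This only tests sensitivity, since read proportions need not equal droplet proportions.

A small target fraction, or loss of the contrast with unoiled sand, calls for new primers based on confirmed local sequences. For now, her summary should give apparent copies and warn that they may be inflated.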